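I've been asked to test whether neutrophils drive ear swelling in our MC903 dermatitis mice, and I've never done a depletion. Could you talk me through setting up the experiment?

I'd deplete with anti-Ly6G (clone 1A8) and compare ear thickness against isotype-treated mice. The main difficulty is keeping neutrophils down, so start with a pilot of three mice per group, checking blood and ears at your intended endpoint.

1. Set up four groups: MC903 or ethanol, each with 1A8 or rat IgG2a isotype (clone 2A3). Eight mice per MC903 group is a reasonable start, with fewer for ethanol. Match age and sex, and mix treatments within cages, but house ethanol mice separately to avoid transfer by grooming.

2. Inject 200 µg of low-endotoxin antibody intraperitoneally in 200 µL PBS the day before starting MC903, then every two days.

3. Keep your usual MC903 regimen, typically 1 to 2 nmol per ear daily for 7 to 14 days. Weigh the mice daily, since it can cause hypercalcaemia and weight loss.

4. Measure thickness at baseline and before each application, blinded, at the same spot with a spring-loaded micrometer.

5. Check blood a day after the first injection, midway and at the end, aiming for at least 90% depletion. Injected 1A8 masks Ly6G and makes surviving neutrophils look absent, so gate them as CD11b-positive, Ly6C-intermediate, Siglec-F-negative and CD115-negative.

6. Take one ear for histology and digest the other for flow with counting beads, because clear blood doesn't guarantee clear skin. Count monocytes and eosinophils too, gating eosinophils by Siglec-F and high side scatter regardless of Ly6G. In allergic lung they can express Ly6G and fall with 1A8. Skin may differ, so check their Ly6G in the pilot's isotype-treated MC903 ears against a fluorescence-minus-one control.

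Neutrophils often rebound within a week, especially in C57BL/6 mice. If yours do, use daily 1A8 plus anti-rat kappa (MAR 18.5), or deplete over a shorter window. Avoid anti-Gr-1, which also hits monocytes.

Compare the swelling curves with a repeated-measures model, treating each mouse as one replicate. Less swelling with eosinophils preserved supports a neutrophil contribution, which you could confirm with a CXCR2 antagonist, while no change only counts if the ears were depleted. If eosinophils fall too, add an anti-CCR3 arm with its own isotype to see whether losing them alone reduces swelling. Record scratching too, since neutrophils promote itch in this model and could affect swelling that way.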